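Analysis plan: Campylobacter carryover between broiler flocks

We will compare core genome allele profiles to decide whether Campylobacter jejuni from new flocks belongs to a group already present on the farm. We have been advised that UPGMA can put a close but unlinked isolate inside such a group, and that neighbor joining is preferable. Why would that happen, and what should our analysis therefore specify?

One possible explanation is that recent ancestry leaves so few distinguishing alleles that missing calls or unequal evolutionary rates tip the tree. UPGMA assumes equal rates, whereas neighbor joining does not. The misplacement itself occurs in Listeria monocytogenes ST5, and we will treat it as possible in Campylobacter.

We will apply neighbor joining to assembly-based calls, ignoring missing loci pairwise and rooting on an outgroup of the same sequence type. We will score carryover only where a whole-genome SNP phylogeny confirms placement inside the farm's clade and flock records agree.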